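A missing band seems to say that a mutant membrane channel has failed to assemble. But on blots of intact complexes, one antibody can miss a full-size channel that another finds, possibly because its binding sites are buried. Any antibody reports only what it can reach, which may be much less than is there.

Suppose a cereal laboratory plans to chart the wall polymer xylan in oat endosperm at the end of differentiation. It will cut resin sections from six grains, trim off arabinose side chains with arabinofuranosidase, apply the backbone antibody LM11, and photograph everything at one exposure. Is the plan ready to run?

As with the blot, absence would be judged from a failure to bind, which an obstructed target also produces. Xylan corresponds to the channel, and a dark wall to the missing band. In oat, the enzyme leaves three to four cell layers nearly blank just under the aleurone, the outermost endosperm tissue. The chart would show a false gap.

The blot calls for a second antibody and a test of function, but these walls need a chemical step. They label strongly after sodium hydroxide, probably because it strips acetyl groups that the enzyme leaves. Add sections swollen in 2 M urea for 30 minutes, washed, and treated with alkali, starting at 0.1 M for 30–60 minutes. Wash to neutrality, stain, and draw the chart from these.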